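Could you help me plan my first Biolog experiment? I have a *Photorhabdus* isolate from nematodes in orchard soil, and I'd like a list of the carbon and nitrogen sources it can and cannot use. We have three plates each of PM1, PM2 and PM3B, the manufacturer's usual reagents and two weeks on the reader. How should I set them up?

Settle the suspension fluid first. *Photorhabdus* respires poorly in the standard IF-0a and doesn't use inorganic nitrogen in these assays, so usable substrates could look negative.

Check your isolate on a plain microplate at 28°C. Run IF-0a beside modified M9, with identical dye, cell density, 20 mM mannose and 0.05% Casamino Acids. Include mannose-free blanks, since Casamino Acids supply carbon too. If only M9 colors above its blank, the base fluid matters. If both do equally, check weaker substrates and nitrogen plates before trusting supplemented IF-0a. If neither does, check inoculum, viability and mannose use.

Your first remedy is the whole recipe: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, with 1× Dye A. For PM1 and PM2, add Casamino Acids, piloting 0.05% w/v. For PM3B, add 20 mM D-mannose instead.

Suspend cells from LB agar (48 hours, 28°C) to 85% transmittance and dilute 1:100 in the matching mix. Dispense 100 µL per well and read for 48 hours.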